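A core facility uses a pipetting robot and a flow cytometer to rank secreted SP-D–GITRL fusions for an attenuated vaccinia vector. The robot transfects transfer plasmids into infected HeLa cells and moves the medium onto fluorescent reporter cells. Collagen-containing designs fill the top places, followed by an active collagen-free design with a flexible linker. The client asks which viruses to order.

**Why might the top design disappoint?**
Collagen-containing fusions can express well from plasmids but poorly from the genome, despite identical cassettes and cells. Better screening instruments cannot reveal this.

**Which viruses should be ordered?**
Order the leader and the collagen-free linker design together, because the collagen-containing designs may all fail alike.

**What settles the choice?**
Compare the recombinants at matched multiplicity and harvest time, and choose the one whose medium reproducibly reaches a fixed, unsaturated fluorescence at the greatest dilution. Evidence for reversal is limited, so either could win.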